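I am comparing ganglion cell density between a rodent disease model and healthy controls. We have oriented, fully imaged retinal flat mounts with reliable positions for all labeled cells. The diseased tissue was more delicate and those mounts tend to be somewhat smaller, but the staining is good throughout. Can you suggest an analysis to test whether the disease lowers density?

Your smaller diseased mounts may have lost cell-poor periphery during dissection, which would inflate density and reduce totals despite perfect counting. Compare matching anatomy instead. Map tissue by distance and angle around the optic disc, close the relief cuts within each thin ring, and overlay every retina from both groups. Keep only the region present in all of them, and test cells per area there, with one value per animal. Report whole-mount densities alongside, and inspect the margins, since smaller eyes or shrinkage are also possible. The excluded periphery remains untested.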